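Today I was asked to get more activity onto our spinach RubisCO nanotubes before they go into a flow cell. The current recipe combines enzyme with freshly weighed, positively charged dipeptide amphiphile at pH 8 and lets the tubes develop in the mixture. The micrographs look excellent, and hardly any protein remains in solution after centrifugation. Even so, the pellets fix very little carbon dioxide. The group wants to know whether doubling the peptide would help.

Capture is already nearly complete, so extra peptide has little to collect. It could also do harm. This recipe bathes RubisCO in unassembled molecules, which can inhibit it even when the completed tubes are benign. Since the enzyme sticks to finished surfaces, it need not be present while they grow.

First I will compare enzyme in plain buffer, in just-dissolved peptide and with isolated tubes, matching the peptide concentrations. The inhibition is known for only a few related peptides and its mechanism is unsettled, so ours needs checking.

If only the fresh solution suppresses activity, I will change the order. I will briefly sonicate 15 mM peptide without enzyme and give it three days at room temperature. Next comes an hour at 400,000 g and 4 °C, after which I must discard the liquid, since it holds the leftover monomer. I will resuspend the tubes in new buffer, combine 0.8 mg/mL tubes with up to 1 mg/mL RubisCO for 16–20 hours at 4 °C, and collect them again. Total pellet activity divided by matched free-enzyme activity will give my recovery.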